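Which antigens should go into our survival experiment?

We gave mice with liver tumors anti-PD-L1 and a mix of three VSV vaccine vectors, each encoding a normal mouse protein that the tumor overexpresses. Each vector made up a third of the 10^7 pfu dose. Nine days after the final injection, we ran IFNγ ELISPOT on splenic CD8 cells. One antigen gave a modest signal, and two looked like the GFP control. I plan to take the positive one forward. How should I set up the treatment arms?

Hold off on choosing arms, because day 9 cannot rule out those two antigens. CD8 responses to a VSV-encoded self-antigen can keep growing while antiviral responses would be contracting. At a third of the dose, an immunogenic candidate can look blank early and be positive by day 30.

Repeat with a preassigned harvest about 30 days after the final injection, giving each vector alone at 10^7 pfu. Include dose-matched GFP vector plus anti-PD-L1, and antibody alone. Treat early enough for controls to reach harvest, and record deaths, since survivors can inflate averages.

Test CD8 cells against candidate peptides, tumor cells, unrelated tumor cells and a vector peptide. Net spots per million equal (stimulated − unstimulated spots) × 10^6 / CD8 cells plated. Advance antigens whose specific responses exceed the same-day GFP group. Evidence for this timing is narrow, so sample later if counts are borderline but rising.

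Then give each qualifying antigen a survival arm with anti-PD-L1, alongside both controls and untreated mice. An immunogenic antigen may only match antibody alone.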